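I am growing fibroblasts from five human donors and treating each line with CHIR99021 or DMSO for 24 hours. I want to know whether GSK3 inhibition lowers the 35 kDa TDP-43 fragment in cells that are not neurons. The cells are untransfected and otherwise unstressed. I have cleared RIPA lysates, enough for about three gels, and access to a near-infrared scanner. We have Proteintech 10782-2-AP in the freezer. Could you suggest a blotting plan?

Order the mouse monoclonal Abcam ab57105 first. Although your polyclonal's immunogen overlaps the fragment, it can show full-length TDP-43 while missing the basal fragment, so even a fall of more than half could go unnoticed.

This preference rests on limited evidence from neural cells, and laboratories report mixed results. Spend your first gel comparing both antibodies on DMSO lysate, ideally beside a TDP-43 knockdown. You need a band that would remain measurable after losing over half its signal.

Then run the samples on a 4–12% gel and wet-transfer to PVDF. Unless your pilot favours the polyclonal, apply ab57105 at 1:1,000 overnight at 4°C, followed by a near-infrared anti-mouse secondary.

Take one scan with the 43 kDa band unsaturated and a brighter one for the fragment. Measure each band where it is unsaturated, check for spillover, and subtract local background. Report full-length/loading control, fragment/loading control and fragment/full-length relative to each donor's DMSO sample. If both fragment ratios fall, you have evidence of less soluble fragment, which could reflect reduced cleavage, faster clearance or aggregation.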